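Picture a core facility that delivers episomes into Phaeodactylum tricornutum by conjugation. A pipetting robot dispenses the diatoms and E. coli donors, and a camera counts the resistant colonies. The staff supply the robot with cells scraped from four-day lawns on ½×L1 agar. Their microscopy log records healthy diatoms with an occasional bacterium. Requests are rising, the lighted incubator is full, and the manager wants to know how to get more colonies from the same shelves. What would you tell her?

You might tune the robot, but that cannot change the cells it receives. Tell her to grow those lawns on ½×L1 agar with 5% LB. She gains in two ways: about double the harvest, and about double the exconjugants from any given number of diatoms. Won't broth feed the bacteria? It can, so keep using the microscope, but the benefit holds when they are scarce. A heavily contaminated stock needs cleaning up first. The mechanism is unproven and the evidence narrow, so have the robot compare both growth media at matched diatom density.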